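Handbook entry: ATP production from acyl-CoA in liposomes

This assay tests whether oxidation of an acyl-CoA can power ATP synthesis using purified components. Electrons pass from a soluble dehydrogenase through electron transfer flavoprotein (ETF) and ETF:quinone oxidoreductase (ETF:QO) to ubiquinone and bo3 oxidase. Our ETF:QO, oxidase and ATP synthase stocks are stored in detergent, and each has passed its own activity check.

1. Mix 400 µL of ubiquinone-containing liposomes (10 mg/mL) with sodium cholate to 0.5%. Leave on ice for 10 minutes to loosen the bilayer.
2. Add 200 µg ATP synthase, 35 µg bo3 oxidase and then 120 µg ETF:QO. Incubate in 500 µL for 15 minutes at 4 °C. **ETF:QO must go in now.** It also binds finished vesicles and transfers electrons there, but late addition can impair ATP synthesis from about 0.5 µM, probably through proton leak. Whether detergent or protein insertion is responsible is unknown.
3. Desalt in the cold to remove detergent and seal the membranes. Pellet at 100,000 × g for one hour and resuspend in 200 µL.
4. Drive batches made with and without ETF:QO using NADH and the dehydrogenase NDH-2. Similar ATP output shows that coupling survived. NDH-2 can be added afterwards at 1 µM, but that tolerance does not extend to other proteins.
5. Supply ETF, dehydrogenase, acyl-CoA, ADP, phosphate and magnesium. Measure oxygen uptake to confirm electron flow. Count only gramicidin-sensitive ATP, because the remainder does not depend on the gradient.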